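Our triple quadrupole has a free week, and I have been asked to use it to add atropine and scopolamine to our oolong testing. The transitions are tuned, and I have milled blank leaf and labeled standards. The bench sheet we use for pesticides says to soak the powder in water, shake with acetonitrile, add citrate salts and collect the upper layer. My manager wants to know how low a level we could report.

The soak is the step I need to change. Citrate holds the pH around 5 to 5.5, where both alkaloids are over 99% protonated. Adding water markedly lowers their signal in spiked tea, probably because they stay in the layer I would discard. A triple quadrupole cannot detect what never reaches the vial.

I will add labeled standards to 2.5 g of dry oolong, vortex with 20 mL of acetonitrile alone, and shake for 30 minutes. Then come 1.6 g of citrate salt mixture, centrifugation, cleanup and concentration.

The evidence is limited and comes from green tea, so I will also prepare soaked portions with the same acetonitrile volume. For each version, I will divide the raw area of a blank spiked before extraction by that of one spiked afterward. Internal standard ratios would conceal the loss. The soak returns only if this comparison favors it.

Before quoting a reporting limit, I will check contaminated material against an acidified aqueous methanol extraction, since plant fragments may release alkaloids less readily than spikes.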